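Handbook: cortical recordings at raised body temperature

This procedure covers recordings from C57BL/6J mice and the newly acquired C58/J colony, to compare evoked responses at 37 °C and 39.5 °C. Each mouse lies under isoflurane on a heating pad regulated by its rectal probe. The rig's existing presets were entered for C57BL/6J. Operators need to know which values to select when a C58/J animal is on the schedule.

Lowering the preset for C58/J would leave them below target. They need air about 5 °C cooler than C57BL/6J when awake in a heated chamber, but this pad responds directly to the anaesthetized animal's temperature.

1. Secure the probe, because a displaced sensor can cause overheating.
2. Select the usual 37 °C and 39.5 °C presets for either strain, because feedback compensates for differences in heat production.
3. Record once the reading is steady, so that responses are compared at matching body temperatures.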